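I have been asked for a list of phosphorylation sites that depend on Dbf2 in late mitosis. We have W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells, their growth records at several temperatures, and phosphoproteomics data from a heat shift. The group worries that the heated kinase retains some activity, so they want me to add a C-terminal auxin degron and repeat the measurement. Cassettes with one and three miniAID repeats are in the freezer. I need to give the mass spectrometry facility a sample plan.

The sample plan depends on a strain that I cannot make by direct tagging. Without Dbf20, the weakened Dbf2-2 protein supplies all of an essential activity, and a C-terminal tag kills the cells even without auxin or galactose. One repeat is lethal too, so the shorter cassette will not help. Any survivors would be suspect for mistargeting or suppressors.

I need the dominant CDC14-TAB6-1 allele in place first. It loosens the nucleolar anchoring of Cdc14, partly bypassing the release that Dbf2 promotes.

1. I will cross in or integrate CDC14-TAB6-1 and confirm it by sequencing.
2. I will then tag dbf2-2 with 3×miniAID-kanMX, select on YPD with G418 at 25°C, and check that recombination kept the temperature-sensitive mutations.
3. I will spot clones and their untagged parent at 30°C on YPD and on 2% raffinose, 1% galactose medium with and without 0.1–0.25 mM indoleacetic acid. Tagged clones should fail only on galactose plus auxin.
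4. I will freeze independent clones, recording the full genotype, background markers and whether wild-type CDC14 remains.
5. I will choose the harvest time from a western blot time course at the intended temperature, since failure to grow does not prove complete depletion. Combining heat with degradation will need its own pilot.

The bypass also affects what I send to the facility. Cdc14 is a phosphatase, and deregulating it can change phosphorylation by itself. Every control must therefore carry CDC14-TAB6-1, with heat, sugar, auxin and cell-cycle stage matched. Our old heat-shift data cannot serve as that control.

Nor can I assume a uniform late-mitotic arrest, because depleted cells can still split their septin rings and rebud at 30°C. I will follow budding, DNA content and lysis in every culture before calling any site Dbf2-dependent.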